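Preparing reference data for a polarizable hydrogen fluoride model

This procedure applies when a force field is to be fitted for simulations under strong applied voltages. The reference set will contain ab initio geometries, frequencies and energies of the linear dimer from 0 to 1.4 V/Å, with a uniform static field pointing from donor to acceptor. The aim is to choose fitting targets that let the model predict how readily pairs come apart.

1. Optimize both the linear dimer and a field-aligned monomer at every field. A monomer computed without the field would inflate the target with its own stabilization, teaching the model to overbind.

2. Form D(F) = 2E_HF(F) − E_dimer(F). Binding climbs beyond about 0.5 V/Å while the length is nearly constant across this range, so a model could match every distance and still miss the strengthening.

3. At 0 and 1.4 V/Å, also calculate the interaction energy from same-field monomers held as they sit in the dimer. D includes deformation and reorientation costs, so add this second quantity as a target for the contact if their trends differ.

4. Reserve the donor's red shift, minus the monomer's, for a supporting check. Near 0.5 V/Å the donor stretch drops with hardly any gain in binding, which makes frequency a poor target for strength.

5. Fit the geometry to the distances and the well depths to D(F), evaluating the model's own monomers in the matching field so that both sides use the same definition.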